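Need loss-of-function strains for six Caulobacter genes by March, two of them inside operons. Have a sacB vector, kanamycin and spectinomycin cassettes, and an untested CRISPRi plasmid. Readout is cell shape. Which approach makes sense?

I would make unmarked in-frame deletions of all six with the sacB vector, since cassettes can disrupt downstream expression in the operons. First check the published Caulobacter Tn-seq essentiality data, including for downstream genes, because shape genes such as mreB and rodZ are essential.

Use 600 to 800 bp arms and retain about ten codons at each end, sparing any overlapping gene or ribosome binding site. Assuming a kanamycin vector, select on PYE plates with 25 µg/ml, grow two integrants overnight without selection, and plate on 3% sucrose. Screen about 16 kanamycin-sensitive colonies per gene with primers outside the arms. Allow four to six weeks in parallel.

The alternatives have narrower uses:

- CRISPRi suits essential genes, but also silences downstream operon members. Test yours now against ftsZ, which should cause filamentation, as Streptococcus pyogenes dCas9 can work poorly in Caulobacter.
- Xylose- or vanillate-dependent depletion is better for an essential operon gene. Supply an inducible copy elsewhere, then delete the native one in frame.
- Spectinomycin replacement helps when a standalone mutant grows slowly and wild-type revertants dominate. It may also help if a target upstream of essential genes yields only wild type, since even in-frame deletions can lower downstream expression. There, use a cassette with its own promoter and no terminator (not omega), facing the operon's direction, and check downstream transcripts.

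Image two independent isolates beside the parent in exponential phase and the same medium, since stationary phase and phosphate limitation alter shape. Start the complementation constructs alongside the deletions so that they are also ready by March.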